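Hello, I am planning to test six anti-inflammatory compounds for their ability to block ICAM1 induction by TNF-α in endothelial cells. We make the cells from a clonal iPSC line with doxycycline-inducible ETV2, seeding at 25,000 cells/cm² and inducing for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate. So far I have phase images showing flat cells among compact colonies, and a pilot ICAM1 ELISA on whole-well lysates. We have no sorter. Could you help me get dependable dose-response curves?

Fix the induction first. Those colonies suggest unconverted cells, and a lysate ELISA cannot separate drug effects from differences in endothelial content.

Your medium is the main suspect. It can leave most cells unconverted, whereas plain DMEM/F12 can give over nine-tenths endothelium. Advanced DMEM/F12 contains insulin, which lowers purity, although insulin is only part of the explanation.

1. Seed single cells at 100,000–300,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor.
2. The next day, give the nearly confluent layer plain DMEM/F12 containing only 1 µg/mL doxycycline, and continue for three days. Accept the cell loss without adding supplements.
3. Measure CD31/CD144 double positivity by flow cytometry.
4. Recover numbers by replating at about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Evidence covers few lines and labs report mixed results, so run your old medium alongside at matched density. Once purity and the TNF-α response are confirmed, fit curves across independent inductions, including unstimulated, vehicle and viability controls.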